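The competing sugar caught my eye in today's reading. People add it when measuring how engineered lactobacilli catch non-infectious virus particles, because blank particles lacking the target protein stick anyway, probably through their own sugars. Left untreated, that blank makes real capture look small.

I take from this that something can lack the intended mechanism and reach the same readout by another route.

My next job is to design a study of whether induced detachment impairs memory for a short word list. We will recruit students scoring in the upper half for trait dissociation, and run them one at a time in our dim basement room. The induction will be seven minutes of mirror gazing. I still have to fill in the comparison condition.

I am about to define a control by what it leaves out. If it arrives at the same state anyway, the subtraction will remove part of my effect. A mirror-free meadow video would be my blank particle, and detachment its stickiness. Both groups would learn the words while detached, and I could miss a real memory cost.

The analogy only tells me where to look. It is a separate, known fact that a neutral nature video, watched passively and alone in dim light, raises depersonalization/derealization in people like my recruits. I have no sugar to block that, so I'll replace the activity with seven minutes of reading about the history of pottery, in the same room and light. Reading seems better, on thin evidence, but can raise absorption. I'll rate both states at baseline, after the seven minutes and after recall, and check that detachment stays flat in the readers.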